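A measurement along one axis cannot tell apart things that land at the same point, and we usually name that point after whatever we hoped to find.

Take the monitoring of microcystin in water. One minor form lacks a methyl group, but so do several isomers, at other positions. They can pass the same mass and retention checks and swell the reported concentration. You need fragments that reveal which methyl is missing.

Or take a protein on a size-exclusion column. A compact or dissociating assembly emerges late, so a hexamer can appear where you predicted a tetramer. The agreement feels like confirmation, although it takes a mass measurement independent of shape to distinguish the two.

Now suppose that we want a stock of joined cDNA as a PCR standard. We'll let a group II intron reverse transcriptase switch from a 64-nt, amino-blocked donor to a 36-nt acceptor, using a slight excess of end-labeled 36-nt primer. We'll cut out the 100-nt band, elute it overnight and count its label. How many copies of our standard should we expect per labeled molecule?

Our gel slice is the analyst's peak, and our predicted length is the predicted tetramer. Cutting the band out collects everything that migrates there. So expect that there may be fewer than one, and that counting label will overstate the stock's concentration. Neither analogy tells us by how much.

What else could be there? This enzyme can jump to another donor, at its end or internally, even with that block. Free primer also appears to initiate at template ends, and 36 plus 64 is 100. None of those molecules need contain acceptor.

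So amplify some of the eluate by a method that requires no acceptor sequence, and obtain about 100 independent reads. That gives the correctly joined fraction within roughly ten percentage points, barring amplification bias. Multiply your labeled-molecule count by that fraction before assigning a concentration.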